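A quick look at a genetic census of chilled meat might suggest that Carnobacterium is rare when it is plentiful. The test targets one gene, gyrB, but in these bacteria mostly picks up a related gene, parE. Software that deletes the "wrong" gene deletes most of the evidence for them.

Tidying a sample means applying a rule about what belongs, and some of the things we want may fail it. Chemical purification applies such rules too.

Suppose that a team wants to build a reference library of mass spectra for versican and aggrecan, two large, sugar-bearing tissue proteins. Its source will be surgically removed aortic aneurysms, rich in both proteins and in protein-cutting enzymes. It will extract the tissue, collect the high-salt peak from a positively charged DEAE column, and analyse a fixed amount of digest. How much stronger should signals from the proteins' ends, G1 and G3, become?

The column admits molecules to that peak on one credential, and any wanted piece without it is turned away with the contaminants. For the census, the credential is the right gene. Here it is a set of negatively charged sugar chains, from which the tissue's enzymes have severed many G1 ends. These wash out earlier, so the library could be poorest in a region that is abundant in the tissue.

The analogy cannot say whether losing background makes up for losing target. In aneurysmal aorta it does not: G1 signals are weaker after the column. Proteins of this class gain only about threefold overall, and G3 tends to rise, so whole-protein totals may barely move. And whereas the census is repaired by adding two counts, these signals must stay separate. The team should collect G1 spectra from unfractionated extract, try the high-salt peak for G3, and record the domain and fraction for every entry.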